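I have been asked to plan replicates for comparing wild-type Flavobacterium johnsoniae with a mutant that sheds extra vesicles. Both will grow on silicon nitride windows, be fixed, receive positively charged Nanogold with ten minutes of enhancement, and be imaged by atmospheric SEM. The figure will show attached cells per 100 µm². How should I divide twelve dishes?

One stain will be covering objects of very different sizes, which makes me pause, since labelling that is ample for large things can leave small ones at background. Gold alone does leave vesicles indistinct, probably because they collect too little metal. If I were counting them, no amount of replication would help, and I would need the osmium, thiocarbohydrazide, osmium, uranyl acetate and lead counterstain.

But I am counting cells, which gold outlines clearly. Vesicles may well go unseen without changing that number. I will grow three independent cultures per strain, seed two dishes from each, and average by culture. Staining stays as usual, with 6 µM Nanogold for 20 minutes and then enhancement.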